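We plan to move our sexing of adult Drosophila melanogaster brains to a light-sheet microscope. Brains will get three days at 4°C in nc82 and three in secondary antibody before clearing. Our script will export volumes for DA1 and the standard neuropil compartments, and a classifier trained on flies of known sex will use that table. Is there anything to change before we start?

Best answer: People will ask about antibody penetration, but your incubations are long enough. I'd look at the export, which reduces each large territory to one value. A strong effect in a small share of anything fades when the rest is counted with it. For instance, a kinase's effect on the few protein complexes it holds vanishes in a bulk sample, and appears when you isolate just those.

Your small share is the male-enlarged protocerebral tissue, which runs across compartment boundaries. The classifier will receive it already diluted, and may make the sexes seem to overlap more than they do.

In raw confocal stacks, the arch above the central complex, the ring around the peduncle and their lateral junction are visibly larger in males. They are stronger cues than DA1, and with the pars intercerebralis they give informed observers nearly 100% accuracy. Your optics and clearing need their own check. Learn these features in known-sex slices at matching depths, then call a fresh set blind. If errors are rare, inspect those regions first and keep DA1 as support.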